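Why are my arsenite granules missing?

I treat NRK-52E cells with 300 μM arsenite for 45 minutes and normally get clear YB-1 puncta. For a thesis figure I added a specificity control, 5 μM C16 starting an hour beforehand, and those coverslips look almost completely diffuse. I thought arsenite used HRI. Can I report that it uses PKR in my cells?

Best answer: Those images cannot support that claim. Your C16 regimen can wipe out granules while sparing eIF2α phosphorylation, so their loss does not identify the kinase. It also drives nuclear HuR and TIA-1 into the cytoplasm, as actinomycin D does, possibly keeping mRNA soluble.

Immunostain HuR in drug-treated cells, both stressed and unstressed, and calculate nuclear mean ÷ cytoplasmic mean for each. A drop from vehicle means it has moved, though this correlation, known from one line, does not prove cause. Check phospho-eIF2α alongside, and test PKR by knockdown.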